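When you break one part of a molecule to learn what it does, you often break something else, and then overrate the part you aimed at.

Take antibody mapping. HIV's outer protein has an opening in its covering of sugars, and you can close it by mutation to see which antibodies stop working. Unfortunately, antibodies to the site next door stop working too. Count them all, and you overestimate the response to the opening.

Or take Rev, which carries a horse virus's RNA out of the nucleus. One mutation prevents Rev molecules from gathering into groups, and export stops. But that mutant also has trouble reaching the nucleus. A different mutant, which gets there normally, groups poorly and still exports short RNAs.

Let's carry that into drug discovery.

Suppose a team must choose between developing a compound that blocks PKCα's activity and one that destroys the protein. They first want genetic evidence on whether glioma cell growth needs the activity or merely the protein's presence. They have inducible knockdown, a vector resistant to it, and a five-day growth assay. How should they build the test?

They'll need an inactivating mutation, and whatever PKCα does through its shape is their site next door, their trip to the nucleus. If that is lost too, growth will appear to need catalysis, and they may back the wrong compound.

Here is something you couldn't guess. D463N and D463H both receive their priming phosphates and both are inactive, yet D463H can imitate or outdo wild type in cells where D463N doesn't. Their ATP binding is roughly 100-fold and over 1,000-fold weaker, respectively, which is a plausible but unproven reason. Laboratories don't all agree, so the team must check.

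Have them compare both mutants with wild type and empty vector at equal protein levels, measure ATP affinities, and follow turnover over 24 hours in 500 nM PMA. One failed rescue settles nothing. If both fail, including a normally regulated mutant, the case for catalysis is stronger, and they should corroborate it with acute inhibition.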